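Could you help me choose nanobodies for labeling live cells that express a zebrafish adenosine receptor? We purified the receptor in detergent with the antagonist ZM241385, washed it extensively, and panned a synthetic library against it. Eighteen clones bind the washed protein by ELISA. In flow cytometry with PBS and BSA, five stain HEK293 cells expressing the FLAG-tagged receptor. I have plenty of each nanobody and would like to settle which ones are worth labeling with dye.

Data like yours arise when clones are selected on one form of a receptor and tested on another. Washed receptor may retain some antagonist, or empty receptor may take different shapes in detergent and membranes. Neither explanation is established, but such selections can yield extracellular binders that stain cells only with a drug present. A nanobody reaching into the pocket may need to touch both receptor and drug, so your thirteen negatives are still unassigned.

1. Restain all eighteen with vehicle, ZM241385, any ligand used during expression, an agonist, and at least two other antagonists differing in size and substituents. The comparison that matters most is vehicle against ZM241385 itself. An analog will not do, since one changed group can abolish binding.
2. Preincubate cells with 10 µM ligand for 30 minutes at 4°C. Check that occupancy, L/(L + Kd), remains near 99% at the final concentration L, using affinities for the fish receptor. Raise weak ligands accordingly.
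3. Add an equal volume of 500 nM nanobody and leave it for one hour.
4. Maintain saturating ligand, usually 5 µM, during washes, secondary staining, and acquisition.
5. Gate on surface FLAG and compare with receptor-negative cells given the same ligand. Start by accepting fivefold over background in any condition.
6. Sort hits into ligand-independent, ligand-blocked, and ligand-dependent groups. Try clones that never stain on permeabilized cells.
7. Confirm dependent clones by titration with and without their partner drug.

Independent clones make the best general labels. Dependent clones could label drug-occupied receptor and are also candidate allosteric modulators, which you can examine through signaling and radioligand dissociation assays with the partner present. You may recover few, because your panning did not favor the outer face, and no drug will expose a cytoplasmic epitope on an intact cell.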